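Genome assembly is meant to reconstruct a bacterium's full set of genes. With short unpaired reads, it can produce nearly the right length yet lose many transfer RNA genes, which lie in repeats too long for a read to span.

Assemblers that begin with short reads can also omit gene clusters from bacteria of extreme GC content, possibly through library bias or collapsed repeats. Both failures affect particular sequences and survive deep coverage.

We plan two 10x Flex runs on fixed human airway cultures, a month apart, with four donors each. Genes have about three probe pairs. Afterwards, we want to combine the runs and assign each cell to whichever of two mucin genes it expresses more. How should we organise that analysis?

Match the parts:

| Assembly | Flex |
|---|---|
| Sequence recovered from reads | Transcript recognised by probes |
| Omitted region | Weak probe |
| Convincing overall coverage | Convincing gene total |
| Gene wrongly called absent | Mucin wrongly called minor |

Cells will tend to be assigned to the mucin with more effective probes, and the second run will repeat that tilt. The table matches patterns only, as the reason for weak probes is untested.

A gene's Flex probes can differ over a hundredfold, so schedule their inspection before cell assignment. Using real cells in the raw probe matrices, compute each probe's mean, including zeros, and its ratio to the gene's best. Try removing ratios below 0.2, averaging the retained probes per cell, and normalising. Use one shared probe list for both runs, since separate lists can create a batch effect. Filtering has no demonstrated gain in accuracy, so repeat the assignment with default sums and mark cells that switch as uncertain.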